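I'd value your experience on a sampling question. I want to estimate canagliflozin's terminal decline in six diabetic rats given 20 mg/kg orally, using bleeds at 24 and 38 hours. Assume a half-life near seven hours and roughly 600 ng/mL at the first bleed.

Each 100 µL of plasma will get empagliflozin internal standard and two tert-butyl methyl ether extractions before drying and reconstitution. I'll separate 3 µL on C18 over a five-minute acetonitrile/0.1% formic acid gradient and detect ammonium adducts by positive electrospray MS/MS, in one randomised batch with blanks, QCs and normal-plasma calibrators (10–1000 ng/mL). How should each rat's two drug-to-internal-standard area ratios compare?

Calibrating in normal plasma assumes that diabetic plasma gives similar recovery and ionisation. Its extra glucose will largely stay in the aqueous layer, but extra lipids can enter the ether, and empagliflozin may not correct their effects fully because it elutes separately from canagliflozin. However, you are comparing two samples from the same rat, so any consistent proportional bias cancels. Turning a fourfold decline into a threefold one would require the relative response to shift by a third between bleeds. Feeding can change plasma lipids over that interval, but a shift that large seems unlikely with solvent extraction, gradient separation and a 3 µL injection.

The method also relies on ammonium adducts, although your mobile phase lists no ammonium salt. Background ammonium often supports these adducts, and the related internal standard should partly track variation in their formation. Inadequate or drifting response would show in your calibrators and QCs, in which case roughly 2 mM ammonium formate would help. There is little reason for it to distort one time point selectively in a randomised batch.

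The bleeds are 14 hours apart, or two half-lives, so roughly 600 ng/mL should fall to 150 ng/mL, both comfortably within your calibration range. Each rat's 24-hour area ratio should be about four times its 38-hour ratio. With a negligible calibration intercept, its half-life in hours is 14 × ln(2) divided by the natural logarithm of that fold difference.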